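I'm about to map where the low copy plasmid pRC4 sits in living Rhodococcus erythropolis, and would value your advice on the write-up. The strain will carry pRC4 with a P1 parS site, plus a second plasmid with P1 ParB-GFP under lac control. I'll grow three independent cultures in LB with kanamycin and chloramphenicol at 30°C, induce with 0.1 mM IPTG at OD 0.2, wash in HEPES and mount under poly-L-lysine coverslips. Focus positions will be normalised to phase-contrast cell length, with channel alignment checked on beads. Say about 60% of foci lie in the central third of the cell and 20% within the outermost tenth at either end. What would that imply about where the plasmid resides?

I start from the fact that P1 ParB-GFP tagging was developed in E. coli, where it relies on the fusion staying soluble, recognising only its own site, and marking positions along a clear long axis. Does Rhodococcus offer the same?

Could spots form without the plasmid? Rhodococcus has its own chromosomal parS sites, but their sequence differs from the P1 site, so specific host binding is unlikely. Aggregation is possible, although modest induction at 30°C limits it. Aggregates also tend to collect at poles, so they could contribute to the polar minority but are a poor explanation for a central majority. A strain carrying ParB-GFP without parS would check this cheaply.

The long axis matters because Rhodococcus forms both rods and cocci. Even randomly placed spots in a sphere put about 48% in the central third when projected. That falls short of 60%, and growing cultures should contain plenty of rods, so I would simply report round cells separately.

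Uniform placement along a rod would put 33% of foci in the central third and 20% in the two end tenths combined. Your figures therefore give about 1.8-fold central enrichment, no polar enrichment per unit length, and depletion in between. I would write that tagged pRC4 resides mainly around midcell, with a minority of foci near the poles. I would not infer tethering or active partitioning, since association with the nucleoid could give the same bias, and each focus may contain several copies.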